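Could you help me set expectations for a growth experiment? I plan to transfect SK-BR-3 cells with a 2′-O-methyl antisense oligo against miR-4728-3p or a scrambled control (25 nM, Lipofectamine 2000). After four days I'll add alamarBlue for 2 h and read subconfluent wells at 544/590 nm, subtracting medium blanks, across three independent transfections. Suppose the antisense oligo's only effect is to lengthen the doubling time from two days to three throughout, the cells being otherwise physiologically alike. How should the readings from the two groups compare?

I'll begin with the cell numbers. Over four days, controls doubling every two days increase fourfold. Cells doubling every three days increase by two to the power of four-thirds, or about 2.5-fold. From equal seeding, that gives an antisense-to-control ratio of about 0.63.

Now I ask whether anything else in the well distorts that ratio. Lipofectamine and oligo can stress cells and alter their reducing activity, but both groups receive the same dose, and the cells are assumed to be otherwise alike. An equal fractional loss at transfection cancels. A shared pause in growth would narrow the gap a little: losing a whole day would move the ratio to about 0.71, although your stated doubling times exclude that.

Then I consider the dye, which is consumed as it reports. If the denser wells depleted the resazurin, or reduced fluorescent resorufin further to its nonfluorescent product, the controls would read too low and the difference would shrink. That requires conversion of a substantial share of the dye, which is mainly a problem with dense cultures and long incubations. Two hours on subconfluent cells should be close to linear, and is too short for dye toxicity to matter much. The medium contributes some background reduction, which the blanks remove, while any optical attenuation from phenol red should be similar in both groups.

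I would expect the blank-subtracted antisense wells to read about 63% of the scrambled controls, or roughly 37% lower. Equivalently, the controls should be about 1.6 times as bright. Both populations are still growing, and the readings should track the difference in their accumulated cell numbers.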